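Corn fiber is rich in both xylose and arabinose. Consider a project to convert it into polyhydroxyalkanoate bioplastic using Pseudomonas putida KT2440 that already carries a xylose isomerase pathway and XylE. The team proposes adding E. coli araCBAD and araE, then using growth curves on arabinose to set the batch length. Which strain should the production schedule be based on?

The notable detail is araE being added on top of XylE. In similarly equipped P. taiwanensis, even single-copy araE causes long, variable arabinose lags, whereas araCBAD alone allows prompt growth. If surplus AraE is to blame, KT2440 could suffer too, inflating the estimated batch length.

Laboratories report differing outcomes, so first build both versions. Grow at least two clones of each together at the process arabinose concentration for up to a week, measuring lag apart from rate. Base the schedule on the araCBAD strain unless araE proves beneficial.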